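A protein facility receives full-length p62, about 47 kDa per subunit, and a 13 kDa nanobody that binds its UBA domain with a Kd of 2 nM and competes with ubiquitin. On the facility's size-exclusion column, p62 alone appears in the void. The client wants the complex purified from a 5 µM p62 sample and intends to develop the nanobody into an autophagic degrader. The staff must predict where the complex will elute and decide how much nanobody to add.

Elution depends on hydrodynamic size, which reflects both the mass per subunit and the number of subunits. If a particle has n subunits and a fraction f carry nanobody, its mass is

M = n(47 + 13f) kDa.

The obvious prediction holds n fixed, because PB1 drives polymerization and lies far from UBA. Yet a UBA nanobody can reduce n with PB1 intact. Relative to a starting particle of n₀ subunits, saturation gives

M/M₀ = (n/n₀)(60/47) ≈ 1.28n/n₀.

Binding adds at most 28%, so losing even a quarter of the subunits cancels it. Extensive disassembly moves p62 much later. Disordered regions prevent a reliable conversion from mass to elution volume, so the endpoint must be measured.

1. Run wild-type p62, assembly-defective K7A/D69A and nanobody separately.
2. Titrate nanobody into 5 µM p62. For simple binding, f = L/(Kd + L), where L is free nanobody. Adding 10 µM leaves about 5 µM free, which saturates p62 at loading.
3. Collect from the void through free nanobody, prioritizing the mutant's position and slightly earlier.
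4. Verify on gels that p62 lost from the void reappears at full length, distinguishing disassembly from precipitation or proteolysis. Matching the mutant does not prove that it is monomeric.
5. Count large particles by negative stain, and count puncta in binder-expressing cells with and without bafilomycin A1. A persistent decrease argues against faster clearance, although ubiquitin competition could contribute.

Lowering n also leaves fewer LC3-interacting motifs per particle, so the cargo must supply the clustering. Compare soluble, oligomeric and organelle-bound mCherry-GFP reporters by red-only puncta and protein loss. Use a direct p62 fusion as the positive control, and verify dependence on p62 and ATG5. Soluble cargo calls for a binder that preserves oligomers.

The evidence concerns one nanobody, whose mechanism and required target density are unknown, so test each binder.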